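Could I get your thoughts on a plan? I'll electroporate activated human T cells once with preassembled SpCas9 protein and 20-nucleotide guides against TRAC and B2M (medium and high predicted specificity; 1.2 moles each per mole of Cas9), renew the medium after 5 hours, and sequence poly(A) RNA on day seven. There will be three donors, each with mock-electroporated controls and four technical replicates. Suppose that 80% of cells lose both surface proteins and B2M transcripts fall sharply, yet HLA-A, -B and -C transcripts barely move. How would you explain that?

I start with where B2M acts. The HLA-A, -B and -C heavy chains are transcribed from their own genes on chromosome 6, while B2M is on chromosome 15. The proteins meet in the endoplasmic reticulum, where a heavy chain needs B2M to fold stably, load peptide and leave for the surface. Without it, heavy chains are mostly retained and degraded, and nothing in that process requires their transcription to fall. B2M's own message can drop because frameshifts introduce premature stops that trigger nonsense-mediated decay, with the extent depending on the cut position.

Could cutting at partially matching sites be shaping the result? It is possible, particularly with the medium-specificity guide, but a single dose of Cas9 protein is largely gone within a few days, which limits the opportunity. To mislead me here, an off-target edit would have to occur in a large share of cells and raise HLA expression just enough to conceal a real decrease. That is very unlikely, and there is no expected decrease to conceal. I would give it more weight if I were attributing an unexpected change in some other gene to the knockouts.

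I also wonder whether the remaining unedited cells could mask a fall. With 80% of cells affected, complete shutdown would leave roughly a fifth of the bulk signal, and even a halving would leave about 60%. The sharp fall in B2M shows that these samples can reveal such a change.

So I would read this as the expected result of a successful knockout. Surface class I disappears because the heavy chains lack their assembly partner, while their transcripts continue to be made, and TRAC disruption separately removes the T cell receptor. Your plan stands, with surface staining as the appropriate measure of class I loss.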